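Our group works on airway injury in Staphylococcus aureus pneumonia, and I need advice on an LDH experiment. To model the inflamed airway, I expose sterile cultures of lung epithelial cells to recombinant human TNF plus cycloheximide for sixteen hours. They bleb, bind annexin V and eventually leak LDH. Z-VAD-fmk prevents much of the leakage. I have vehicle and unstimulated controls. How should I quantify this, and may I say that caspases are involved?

Yes, that is the usual interpretation, and it suits your experiment.

It becomes unsafe when epithelial cells contain live S. aureus in their cytosol. Those bacteria secrete staphopain A, which promotes apoptosis-like death and, at least as a purified enzyme, is inhibited by Z-VAD-fmk. Your cultures are sterile and receive a defined stimulus. They contain no staphylococcal protease, so bacterial mutants and staphopain assays would tell you nothing about this result.

Proceed in the standard way.

1. Keep four conditions on each plate: stimulated and unstimulated cells, each with inhibitor or vehicle. Match the solvent and serum concentrations, since serum contributes LDH. Add cycloheximide-only wells to see how much injury it causes alone.
2. Lyse spare wells with detergent to define maximum release, and dilute samples if needed to stay in the linear range.
3. Subtract each unstimulated value from its stimulated partner. The fraction of release prevented is 1 − (net inhibitor LDH / net vehicle LDH). Multiply by 100 for a percentage.
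4. Repeat on separate days, and use those independent repeats to estimate uncertainty.
5. Look for cleaved caspase-3 or cleaved PARP at earlier times. TNF with cycloheximide is a classic trigger of caspase-8-driven apoptosis, so cleavage should precede leakage.
6. Inspect the protected wells for surviving cells. In lines that express RIPK3 and MLKL, blocking caspases can divert TNF signalling toward necroptosis, which may explain some residual release.

The familiar qualification about host cathepsins and calpains still applies, so use the lowest effective inhibitor concentration. Early caspase cleavage together with your morphology and rescue would make a convincing case.

You can then write, with your own value inserted: "Z-VAD-fmk reduced LDH release induced by TNF and cycloheximide by X% at sixteen hours, supporting caspase involvement."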